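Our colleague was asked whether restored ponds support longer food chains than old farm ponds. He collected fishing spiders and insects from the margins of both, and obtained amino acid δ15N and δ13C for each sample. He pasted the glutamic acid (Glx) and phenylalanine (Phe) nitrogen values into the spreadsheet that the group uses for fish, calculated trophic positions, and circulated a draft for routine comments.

**Review.** The spider positions need recalculating. The spreadsheet credits one level for each 7.6‰ added to Δ, the Glx−Phe δ15N difference. A spider's own feeding appears to add only around 1.9‰, so even with a correct baseline, every chain ending in a spider comes out about 0.75 too short. Please substitute:

TP = 2 + (Δ − β_mix − 1.89) / 7.64

This removes the spider's contribution and counts it as one whole step. Leave the divisor alone, as the animals lower down enrich in the ordinary way.

The baseline should be β_mix = 3.4 × f − 8.4 × (1 − f), with f the proportion of protein originating in algae as opposed to C3 plants. Derive it spider by spider from essential amino acid δ13C. Pond insects may live on fallen leaves, so inspect their carbon values and assign that portion to the terrestrial side.

For the insects, retain TP = 1 + (Δ − β_mix) / 7.64 with their individual f values. Scores above 2 may reflect omnivory or microbial processing and should not be calibrated away.

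As the spider constant has little direct support, please also report spider Δ minus lowest-level prey Δ within the algal, plant and litter pathways. This imprecise figure is an upper bound because it includes any intermediate consumers. If it falls well below 7.6‰, the spreadsheet's assumption is hard to defend.

Error bars should cover f, analytical error and the constants, whose standard deviations are 1.39‰ (spider step), 0.6‰ (other steps), 0.9‰ (algal β) and 1.6‰ (plant β). Then see whether spiders exceed their diet-weighted prey by about one level.

The new term alone will not change the contrast between pond types, although revised baselines might. The draft should acknowledge that predation among spiders is undercounted. Keep the term out of calculations for fish, other predators and bulk δ15N.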